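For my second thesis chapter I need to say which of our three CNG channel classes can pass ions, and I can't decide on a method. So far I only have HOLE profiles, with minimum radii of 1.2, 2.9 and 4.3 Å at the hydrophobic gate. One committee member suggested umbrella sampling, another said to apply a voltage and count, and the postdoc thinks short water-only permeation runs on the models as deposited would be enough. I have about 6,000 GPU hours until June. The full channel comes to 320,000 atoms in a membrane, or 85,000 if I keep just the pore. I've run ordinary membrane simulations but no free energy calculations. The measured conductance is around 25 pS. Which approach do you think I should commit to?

Commit to applying a voltage and counting ions in the pore-only system. It tests conduction directly and uses skills you already have. At 500 mV, 25 pS predicts about 80 crossings per microsecond, enough even if the force field undershoots severalfold.

1. Build each class with CHARMM36m in 0.3 to 0.5 M KCl. Restrain the helix backbones at about 1 kcal/mol/Å² for 50 ns, then release them. Drying can require the helices to move slightly inward, so restraints can make a closed gate conduct.
2. Run three replicas of at least 200 ns without voltage, until gate hydration and width plateau. This extends your postdoc's test, but a wet gate can still exclude ions.
3. Run four unrestrained 1 µs replicas per class at 500 mV, setting the field to voltage divided by box height. Start with the 4.3 Å class as your positive control.
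4. Repeat conducting classes at 250 mV, since strong fields can wet a closed gate.

At 150 ns/day, this costs roughly 3,500 GPU hours, but benchmark first.

I expect 1.2 Å to be closed and 4.3 Å to conduct, while 2.9 Å could go either way. A cut-out pore can drift, so trust narrowing only if it is modest, reproducible and absent from your control, and describe deposited and relaxed conformations separately. Report zero crossings as an upper bound, roughly 0.25 pS for 4 µs at 500 mV.

If even the widest class barely conducts, check whether ions stall in the filter. Save umbrella sampling for comparing gate barriers in that case, or for a wet but silent middle class.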